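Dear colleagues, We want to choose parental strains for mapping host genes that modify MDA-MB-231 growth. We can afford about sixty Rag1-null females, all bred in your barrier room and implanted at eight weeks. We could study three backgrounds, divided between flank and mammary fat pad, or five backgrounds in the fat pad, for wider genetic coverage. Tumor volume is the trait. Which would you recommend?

Thank you for the outline. Differences in supplier and housing often confound strain surveys, but breeding everything in one room takes care of those.

What concerns us is that the wider survey examines every genotype in the same local environment. Genetic differences can be expressed in one environment and silent in another, and adding genotypes does little if you have picked the silent one. For this line, the fat pad can be just that: backgrounds that look alike there separate under the skin, with NOD giving the largest tumors and C57BL/6 the smallest. You could decide that there is nothing to map while holding a promising pair of parents.

Nor is the flank a universal detector. Loss of the stromal gene for integrin α11 can reduce growth detectably in the fat pad alone, although the flank evidence there is slight. The implantation site helps determine which host effects you get to see.

Take the first option, with NOD, BALB/c and C57BL/6 to span the range. We would randomize each strain between flank and fourth fat pad and inject 2.5 million cells in 100 µL PBS, leaving out Matrigel, which might also conceal stromal differences. A pilot should tell us whether ten per group is enough. We would compare around day 21, test the strain-by-site interaction on log volume, and use NOD against C57BL/6 in the flank to check that the assay can detect a host effect. Map at the site where the parents separate, and record any tie as applying only to the site that produced it.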